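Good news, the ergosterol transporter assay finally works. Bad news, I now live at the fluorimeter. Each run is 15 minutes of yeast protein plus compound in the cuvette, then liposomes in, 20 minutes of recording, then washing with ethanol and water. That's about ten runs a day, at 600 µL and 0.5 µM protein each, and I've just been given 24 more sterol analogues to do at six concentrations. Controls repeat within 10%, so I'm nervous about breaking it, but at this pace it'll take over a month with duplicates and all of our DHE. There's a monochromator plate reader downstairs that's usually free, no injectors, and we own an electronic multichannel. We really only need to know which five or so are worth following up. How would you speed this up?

I'd move to the plate reader, screen all 24 at two concentrations, and save full curves for the best six to eight. A reaction you record for twenty minutes should be slow enough to start by multichannel.

Spend a day on the transfer first. Keep your concentrations, buffer, temperature and 15 minute preincubation, and use about 75 µL in black, nonbinding, half-area 96-well plates, read from the top at your current wavelengths. That cuts material per reaction eightfold. Compare vehicle, no protein and a known inhibitor if you have one, with six wells each. DHE is dim and bleaches, so fix the gain and start with reads every 20 to 30 seconds. Controls within about 15% and a Z′ near 0.5 are good enough.

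For the screen, choose one concentration near your parent compound's IC50 and another five to ten times higher, or try 2 and 20 µM if you have no guide. Duplicates come to 96 wells plus controls, about the material for fifteen cuvettes. Start two or three columns at a time, with controls in every batch, and preincubate the next batch during the read. Add liposomes at the reader as a generous volume, say 25 µL into 50 µL, then shake briefly. Reverse pipetting helps avoid bubbles.

Rank by background-subtracted initial rate relative to vehicle, after a glance at the whole traces. If any start flat and then accelerate, compound may be leaving the protein for the membranes, and initial rates will flatter it. Your protein may not do this, but if it does, try giving compound two minutes with the liposomes and adding protein last, using the same order for all 24. Include each analogue at the high dose without protein, since sterols can perturb membranes and conjugated ones may absorb or fluoresce where DHE does. Then run six-point duplicate curves on the leaders and confirm your final five at one dose in the cuvette. That should take about a week.

If the reader can't see DHE well enough, stay with the cuvette and screen at one concentration. Preincubate in staggered tubes, record only the first three to five minutes, and wash a second cuvette while the first is reading. You can check that shortcut today by refitting the opening minutes of your existing traces.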